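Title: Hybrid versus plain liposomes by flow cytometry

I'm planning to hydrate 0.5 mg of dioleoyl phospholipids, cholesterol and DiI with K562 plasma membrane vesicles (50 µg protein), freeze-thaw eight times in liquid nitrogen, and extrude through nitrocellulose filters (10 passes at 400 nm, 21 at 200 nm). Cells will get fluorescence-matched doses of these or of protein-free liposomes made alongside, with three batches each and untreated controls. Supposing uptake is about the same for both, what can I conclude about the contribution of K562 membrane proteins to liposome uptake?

Equal uptake is only informative if the proteins reach the finished liposomes, and your filters put that in doubt. Extrusion normally uses low-binding, track-etched polycarbonate. Nitrocellulose is a porous mesh that binds roughly 100 µg of protein per square centimetre, so two filters of a square centimetre or more each could hold several times your 50 µg, with 31 passes in which to capture it.

Lipid will occupy some of that surface, and the bilayer shields transmembrane segments, so loss need not be complete. However, exposed protein domains can still stick, retaining protein-rich vesicles while protein-poor ones pass. Substantial depletion is likely, and matching DiI fluorescence would conceal it because DiI reports lipid. All three batches would share the same loss.

You therefore could not conclude that K562 proteins contribute little, since you may be comparing two nearly plain liposome preparations. Switch to polycarbonate and measure protein per unit lipid before and after extrusion. Then float the liposomes through a density gradient and confirm that a surface marker such as CD47 travels with the DiI. If protein is retained and uptake still matches, you can conclude that the membrane material has no detectable net effect at that loading, in those cells.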